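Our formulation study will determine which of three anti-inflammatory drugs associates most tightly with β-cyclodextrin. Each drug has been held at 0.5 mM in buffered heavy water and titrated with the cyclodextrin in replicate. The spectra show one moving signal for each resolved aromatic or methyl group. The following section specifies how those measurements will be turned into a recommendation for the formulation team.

A common practice is to fit every signal and average the constants, which gives an uninformative curve the same influence as a good one. Small or almost linear shifts often yield outlying values, and differences among protons can swap two drugs' places.

Individual fits will serve as diagnostics. Because Kd may approach the drug concentration P, we will use δ = δ₀ + Δδmax·[S − √(S² − 4PL)]/(2P), where L is total cyclodextrin and S = P + L + Kd. A drug with only straight curves will receive no rank.

Provided the substantial, saturating shifts are consistent, drugs will be ordered by a Kd shared across their protons, with replicate-based intervals and the proton-to-proton spread. If those shifts are inconsistent, we will list their apparent constants separately and investigate artifacts or multiple occupancy.

We will then recalculate the order, leaving out one proton at a time, and label any reversal with the proton responsible.

Pooling is supported for cyclodextrin–drug complexes around 0.1–1 mM, although that support does not extend to amino acid–nucleotide binding. Calorimetry will check the final recommendation.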